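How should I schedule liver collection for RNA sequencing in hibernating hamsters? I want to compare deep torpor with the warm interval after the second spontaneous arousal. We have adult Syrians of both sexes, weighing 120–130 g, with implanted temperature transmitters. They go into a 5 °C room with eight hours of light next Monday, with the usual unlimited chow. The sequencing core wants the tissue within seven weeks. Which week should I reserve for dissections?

On unlimited chow, you will probably have nothing to collect, because onset takes roughly three months. Food shortage can cut that to one.

Get explicit approval for restriction in the cold, since failed arousals can be fatal. House animals singly and feed normally through day 20, keeping them at 115–135 g. Keep all three weeks, because sustained cycling appears to need them. Remove stored food, then give 10 g on day 21, 5 g on day 22 and 3 g daily thereafter, always with water. Expect onset near day 31, and reserve weeks six and seven, choosing each animal by its temperature trace, logged at least every 90 minutes.

This schedule comes from one laboratory and leaves chow versus sunflower seeds unresolved, so pilot one food. Check torpid animals' breathing daily, set weight-loss and bout-length limits for rewarming and refeeding, and get veterinary help immediately if breathing is undetectable.

Underfeeding itself changes liver expression. Both groups will share it, but if your question concerns well-fed hibernators, postpone the sequencing and wait.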